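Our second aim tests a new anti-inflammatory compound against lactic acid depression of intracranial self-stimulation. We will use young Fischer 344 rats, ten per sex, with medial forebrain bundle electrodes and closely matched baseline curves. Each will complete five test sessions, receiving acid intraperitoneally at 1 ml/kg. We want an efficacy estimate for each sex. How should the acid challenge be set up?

Review: Two groups are to face a challenge whose strength is still open, and their resemblance at rest offers no guidance. If their sensitivities differ, a low common setting flatters the treatment in the hardier group, while a high one may disable the other.

Here, 1.8% throughout could make a weak compound seem male-specific, and 5.4% throughout could cost the female arm its remaining sessions. For unknown reasons, females can need about a third of the male concentration. Limited evidence indicates that one 5.4% injection can nearly abolish their responding, leaving it depressed two weeks later. Other laboratories' findings are mixed, so verify the difference locally.

Require maximal rate and half-maximal frequency to stay within 15% of their means for five sessions. Then pilot ascending concentrations in each sex, seeking similar partial falls in maximal rate. Expect these near 1.8% in females and 5.4% in males, and never give females 5.4%. Retest only rats that have returned to their original baseline, and analyse the sexes separately, reporting the concentration beside each estimate.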